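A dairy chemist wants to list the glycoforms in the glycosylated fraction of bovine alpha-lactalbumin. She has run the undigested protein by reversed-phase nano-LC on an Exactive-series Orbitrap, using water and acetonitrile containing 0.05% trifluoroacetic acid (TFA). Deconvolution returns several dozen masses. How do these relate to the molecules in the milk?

Reacquire with All Ion Fragmentation at 10 eV. The reasoning starts in electrospray, where a glycoform of mass M retains n TFA molecules:

m/z = (M + 113.993n)/z + 1.007.

One glycoform therefore yields several masses. Reaching n = 0 requires breaking noncovalent contacts, which the nitrogen-filled collision cell can accomplish even where maximum in-source activation fails. Diluted or blended TFA still supplies adducts, so, separation permitting, also substitute 0.05% difluoroacetic acid completely. Support comes from limited testing, so toggle the cell's activation and confirm that satellites fall while glycans survive.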